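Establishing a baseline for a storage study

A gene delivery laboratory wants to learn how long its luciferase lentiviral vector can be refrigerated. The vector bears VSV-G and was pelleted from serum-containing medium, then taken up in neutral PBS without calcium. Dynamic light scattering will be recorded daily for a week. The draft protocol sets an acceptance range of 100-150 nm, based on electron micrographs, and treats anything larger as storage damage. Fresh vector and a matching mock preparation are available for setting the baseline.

That range could fail a fresh, active preparation. When serum protein is scarce relative to virus, these particles can self-associate despite their negative charge. The day-zero trace may therefore peak near 400-500 nm, with only a minor signal from free virions. Establish the starting state before attributing anything to storage.

First, measure the vector, its diluent and the identically processed mock without changing attenuation or measurement position. Inspect the correlation curves along with the histograms. Filter the buffer, but leave the vector unfiltered. Calculate R = aggregate-peak intensity / free-virus-peak intensity, remembering that this heavily overrepresents large particles.

Next comes the most informative step. Prepare several vector dilutions and add graded amounts of serum to each, for example 0%, 1% and 10%. Include residual serum in the totals and hold the pH below 7.4. Dilution in PBS alone will not break up the clusters, but sufficient serum per virion should lower R sharply. Dispersed particles appear around 60-100 nm, overlapping serum aggregates near 60 nm, while free protein appears near 10 nm.

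Because serum itself scatters, confirm the change by passing test portions through a 0.2 µm filter. A dispersed portion retains its signal. A clustered one loses the large peak and may lose about half its p24 capsid protein. Also verify that anti-VSV-G antibody with magnetic beads depletes the large peak.

If a lone 200 nm peak develops, consider serum and calcium above about pH 7.4. Test whether EDTA prevents it, and include virus-free medium, which can form it too.

Finally, base the acceptance range on the verified starting state. Keep serum, pH, calcium and bench time constant, and measure transduction separately, since clusters can remain active. The sizes given here rest on one laboratory's serum-grown vector, and stabilized or chromatographically purified products need their own baseline.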